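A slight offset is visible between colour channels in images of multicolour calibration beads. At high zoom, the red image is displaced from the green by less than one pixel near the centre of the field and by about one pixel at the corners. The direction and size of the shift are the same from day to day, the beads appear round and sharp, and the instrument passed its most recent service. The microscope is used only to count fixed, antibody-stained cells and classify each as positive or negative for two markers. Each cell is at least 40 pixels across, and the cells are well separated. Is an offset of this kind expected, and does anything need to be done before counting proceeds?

Yes, this is expected, and counting can go ahead without any correction. A small, stable shift that grows towards the corners is typical of lateral chromatic aberration, in which the optics magnify each colour slightly differently. Round, sharp beads and the same result from day to day indicate a healthy instrument.

One pixel is at most 2.5% of a cell's width, so with well separated cells it will not move signal from one cell to another. Draw one outline per cell, measure both markers within it, and set the positive thresholds from your negative controls as usual.

Keep the bead images as a baseline. Channel registration would only be needed if you later measured colocalisation or distances between structures a few pixels across.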